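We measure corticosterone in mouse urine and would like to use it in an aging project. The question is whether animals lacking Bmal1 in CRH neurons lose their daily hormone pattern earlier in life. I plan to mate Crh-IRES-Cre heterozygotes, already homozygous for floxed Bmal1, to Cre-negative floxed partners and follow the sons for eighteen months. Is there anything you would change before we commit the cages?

Change the mating so that both parents carry Cre. Your scheme produces at most one copy, which tends to leave paraventricular CRH neurons BMAL1-positive and the corticosterone rhythm undisturbed. You could spend eighteen months comparing two groups with working clocks.

From Crh(Cre/+); Bmal1(fl/fl) pairs, a quarter of the pups will be Crh(Cre/Cre). Find these knockouts by assaying the wild-type Crh allele as well as the insertion, and keep their brothers for comparison. Age a Crh(Cre/Cre); Bmal1(+/+) group in parallel, since that is how you separate knock-in effects from clock loss. Abnormalities in that group would rule out the homozygous design.

Support for this approach is slim and findings conflict, so stain a few young animals of each Cre dose for CRH and BMAL1 now. Enroll the cohort once you see loss in CRH neurons, with the suprachiasmatic nucleus spared.

At each age, sample around the clock in constant darkness, because lighting can mask the deficit. Examine each animal's amplitude and peak time, and confirm that your urine assay resolves the control rhythm.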